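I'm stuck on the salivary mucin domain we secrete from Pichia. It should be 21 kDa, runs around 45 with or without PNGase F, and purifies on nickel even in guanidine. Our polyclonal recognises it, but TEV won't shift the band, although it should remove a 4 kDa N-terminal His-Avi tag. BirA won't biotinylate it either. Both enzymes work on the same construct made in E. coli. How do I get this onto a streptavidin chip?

I'd biotinylate it chemically, but first check what the band contains. With both enzymes failing, there are two main explanations:

- Most likely, yeast proteases have clipped off the tag, perhaps with part of the mucin. O-mannose, which PNGase F leaves on, can make even a fragment run at 45 kDa, and your polyclonal could still recognise it. Tagless fragments can also bind nickel in guanidine, probably through native histidines, so look for clusters as short as HXHXH. An earlier harvest or a protease-deficient strain may help, though another protease can cut nearby.
- O-mannose on nearby serines and threonines may shield both sites, which wouldn't happen in E. coli. This is likelier if you have no histidine clusters. Jack bean alpha-mannosidase may help, but trimming is often incomplete. The lasting fix is a 15 to 20 residue spacer before the mucin, with no serine or threonine in any linker.

To tell them apart, run an anti-His blot with and without TEV, alongside the E. coli protein. Signal that survives TEV points to a blocked site, while none in either lane points to clipping. If TEV removes the signal, it is cutting and the shift was simply hidden. In that case, retry BirA after desalting into low-salt buffer, since salt and glycerol inhibit it. If it's clipped, get the band Edman sequenced to see whether it starts before the region you want to study.

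Provided that region remains, exchange into PBS at pH 7.5, removing all Tris, imidazole and guanidine. Add a three- to fivefold molar excess of fresh NHS-PEG4-biotin to about 1 mg/mL protein, leave for an hour at room temperature, and desalt twice so free biotin doesn't fill the chip. With few lysines, try twentyfold.

Before using a chip, check labelling by adding streptavidin to a boiled, cooled gel sample and looking for a shift. If amine labelling is poor or spoils binding, oxidise the sugars with 10 mM periodate at pH 5.5 for 30 minutes in the dark, desalt, and label with aminooxy-biotin.

Put the biotinylated E. coli version on another channel, too. Yeast mannose is unlike salivary glycans, so it can create artificial binding and won't support sialic acid-dependent interactions.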